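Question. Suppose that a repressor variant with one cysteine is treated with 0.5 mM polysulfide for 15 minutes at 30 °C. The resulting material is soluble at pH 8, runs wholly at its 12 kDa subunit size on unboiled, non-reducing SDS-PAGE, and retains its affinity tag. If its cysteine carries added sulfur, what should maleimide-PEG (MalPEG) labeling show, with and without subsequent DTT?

Model answer. The assay infers a starting structure from a reaction product, which can mislead whenever detection converts another species into that same product. With polysulfide-treated repressors, covalent dimers can become PEGylated monomers during labeling, probably by cleavage of a sulfur bridge, and so pass for free persulfide.

That route requires a covalent dimer beforehand. This material already runs as monomer before meeting MalPEG, and its lone cysteine cannot form an internal bridge.

The ordinary prediction therefore holds. With 1–5 mM MalPEG, the band should move up a non-reducing gel as PEG attaches to the terminal sulfur. Excess DTT should return it to 12 kDa by cutting the sulfur–sulfur linkage that holds the PEG. Read this pattern as support for a preexisting persulfide or longer sulfur chain.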